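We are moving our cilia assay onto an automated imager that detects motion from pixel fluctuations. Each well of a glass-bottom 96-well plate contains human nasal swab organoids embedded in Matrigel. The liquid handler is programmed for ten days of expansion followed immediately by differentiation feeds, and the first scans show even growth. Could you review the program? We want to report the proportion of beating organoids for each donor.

Insert four days of basal medium between your two stages. Whatever the plate format, nasal organoids mostly expand as solid spheres. Their ciliated surface normally faces the interior, so they probably need a cavity before they can ciliate well. A direct change suits hollow lung organoids, but here it could leave your software almost no motion to detect.

1. At the end of expansion, take day 0 z-stacks. Exchange the medium thoroughly for Advanced DMEM/F-12 with 1% HEPES stock, 1% GlutaMAX and 1% penicillin/streptomycin. Keep growth factors, DAPT and other inhibitors out of this reservoir.
2. Repeat that feed on day 2.
3. Rescan on day 4 to confirm that both the hollow fraction and lumen size have risen. Dispense complete PneumaCult-ALI plus 10 µM DAPT, repeating every 48 hours.
4. Record on a fixed day between days 10 and 14, keeping solid organoids in the denominator.

The supporting observations are qualitative, and outcomes vary among labs. Reserve a few wells per donor for your original program to check that the added stage improves beating.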